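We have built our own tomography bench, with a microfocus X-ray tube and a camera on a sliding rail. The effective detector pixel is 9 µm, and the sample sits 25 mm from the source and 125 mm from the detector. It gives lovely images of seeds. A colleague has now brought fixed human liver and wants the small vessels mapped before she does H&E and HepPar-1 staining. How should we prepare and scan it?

Your voxel size is pixel size × R1/(R1 + R2), with R1 measured from source to sample and R2 from sample to detector. That gives 9 × 25/150 = 1.5 µm, enough for several voxels per sinusoid. Small voxels don't guarantee contrast, however, and your tube has far less flux and coherence than a synchrotron.

1. Begin with a thin core of unstained liver in paraffin. Acquire for many hours and use both drift correction and phase retrieval. Cellular detail is possible, but experience differs from bench to bench, and liver is awkward.
2. Section and stain that core to check what your bench really resolves.
3. If contrast falls short, acidify spare fixed tissue with acetic acid, rinse with phosphate-buffered saline followed by ultrapure water, dehydrate with ethanol, snap-freeze and freeze-dry. Air makes the boundaries stand out without dye.
4. Scan it immobilised in a dry, capped, thin-walled tube, then rehydrate and embed for H&E and HepPar-1.

Dried pieces may fall to two-thirds of their length, about 30% of their volume, while mostly keeping their structure. This route has had little validation, so record dimensions and keep a conventional staining control.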